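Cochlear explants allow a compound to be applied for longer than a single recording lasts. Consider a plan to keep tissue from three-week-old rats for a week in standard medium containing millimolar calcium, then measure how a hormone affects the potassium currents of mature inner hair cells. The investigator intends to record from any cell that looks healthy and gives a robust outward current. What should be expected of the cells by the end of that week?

The usual approach accepts survival and a large current as signs of maturity, but a slow current can conceal the loss of fast BK current. In apical explants from young post-hearing gerbils, BK current disappears by about day 5 in millimolar calcium. Less certainly, the immature rectifier I_K1 returns. Living mice that lose transduction also show regression, so it is reasonably likely in rat explants, although survival, timing and rescue may differ.

Measure both currents in acute rat tissue and in untreated cultures on the final day. Read BK current near −25 mV at 0.7 or 1.0 ms, and seek I_K1 with hyperpolarising steps from −64 mV. A comparison of hormone-treated and equally old untreated cultures remains valid either way, but it may describe regressing cells.

If BK current persists and I_K1 stays absent, keep the standard medium. Otherwise, shorten the culture or try about 40 µM calcium first, comparing it with 40 mM potassium in 1.3 mM calcium and checking that the hormone readout is preserved. If neither keeps the cells mature, use acute tissue.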